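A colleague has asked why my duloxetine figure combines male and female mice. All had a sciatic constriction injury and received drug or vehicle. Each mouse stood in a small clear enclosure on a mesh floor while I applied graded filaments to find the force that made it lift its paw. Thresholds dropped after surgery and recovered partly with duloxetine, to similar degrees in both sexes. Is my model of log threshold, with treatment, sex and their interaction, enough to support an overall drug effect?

Yes, that analysis suits your experiment. Your colleague may be thinking of a different filament test, in which a mouse chooses between a dark chamber where its injured paw is touched and a bright chamber where its healthy paw is touched. That outcome depends on learning to leave the dark. If vehicle animals of one sex never learn, a drug has no avoidance to reduce in that sex, and averaging dilutes the result. There you would confirm a shift toward the light in each sex first.

Your mice stayed in one enclosure, and you measured the force that triggers withdrawal. No choice of location had to be learned, so failed place avoidance cannot affect your numbers. The fall after surgery already shows that both sexes had hypersensitivity to treat.

Fit the model as planned and report the duloxetine-versus-vehicle difference averaged over sex, with its confidence interval. Include the interaction estimate and mark the sexes with different symbols in the figure. Describe the finding as reduced mechanical hypersensitivity, since that is what thresholds measure.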